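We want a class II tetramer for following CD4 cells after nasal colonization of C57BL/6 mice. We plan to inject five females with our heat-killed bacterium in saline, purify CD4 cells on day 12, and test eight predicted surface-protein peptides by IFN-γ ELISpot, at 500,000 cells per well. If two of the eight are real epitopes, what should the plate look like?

You would be raising a response to a very complex mixture and then measuring it one small piece at a time. Such a response probably spreads over so many targets that few cells recognise any given one. If one CD4 cell in 100,000 responds to your peptide, you get five spots, which background can easily hide. So all eight could look negative even with two real epitopes among them. A strongly dominant one might show, and the evidence is too thin to give odds, but this design can miss a peptide that would make a working tetramer.

Immunize with the peptides instead, and put the bacteria in the wells, so that you test natural processing on cells that are already expanded. Give 100 µg of peptide subcutaneously with 25 µg LPS in incomplete Freund's adjuvant, ideally one peptide per group, and include adjuvant-only mice. On day 12, plate the CD4 cells with irradiated naive splenocytes as presenters and recall separately with peptide at 25 µg/mL, a titrated dose of whole killed bacteria, and no antigen. Subtract the no-antigen counts, and advance candidates whose peptide and bacterial responses both exceed those of the controls.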